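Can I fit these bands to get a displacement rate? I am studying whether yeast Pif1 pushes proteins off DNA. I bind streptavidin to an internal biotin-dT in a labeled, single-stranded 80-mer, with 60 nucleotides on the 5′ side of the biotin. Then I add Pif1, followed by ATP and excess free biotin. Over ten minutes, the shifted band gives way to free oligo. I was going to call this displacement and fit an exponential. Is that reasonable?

Yes, that is the normal analysis, and it suits your substrate.

Loss of streptavidin becomes misleading when standard biotin-dT sits within a duplex, where the protein dissociates appreciably by itself. Binding it first can also interfere with helicase loading on a short fork, as happens with CMG. Those situations call for a more stable attachment and for loading the enzyme first. Your DNA, however, is a long single strand. Streptavidin stays bound to single strands, and there is no cramped junction at which Pif1 must load. Keep your reagents and your order of addition.

Proceed as follows:

1. Subtract the background from the shifted and free bands in each lane, using an exposure that is not saturated.
2. Calculate the free fraction as F = free / (free + shifted). The zero-time sample should be almost entirely shifted.
3. Include the customary controls lacking Pif1 and lacking ATP, with the same biotin concentration, temperature and duration. Both should stay essentially flat.
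4. Fit F(t) = F0 + A × (1 − exp(−kt)), where F0 is the starting free fraction, A is the amplitude and k is the observed displacement rate constant.
5. Make sure that several points fall on the rise and that the last ones approach a plateau. Inspect the residuals for a lag or a second phase before accepting one exponential.
6. Repeat with independently assembled reactions, fit each separately, and report the mean and spread of k along with the enzyme concentration, ATP concentration and temperature.

Continue to add free biotin with the ATP, because it prevents released streptavidin from rebinding the oligo. Describe k as an observed rate under your conditions, since it can include enzyme binding and repeated attempts. With flat controls, you can read the growing free band as ATP-dependent displacement by Pif1.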